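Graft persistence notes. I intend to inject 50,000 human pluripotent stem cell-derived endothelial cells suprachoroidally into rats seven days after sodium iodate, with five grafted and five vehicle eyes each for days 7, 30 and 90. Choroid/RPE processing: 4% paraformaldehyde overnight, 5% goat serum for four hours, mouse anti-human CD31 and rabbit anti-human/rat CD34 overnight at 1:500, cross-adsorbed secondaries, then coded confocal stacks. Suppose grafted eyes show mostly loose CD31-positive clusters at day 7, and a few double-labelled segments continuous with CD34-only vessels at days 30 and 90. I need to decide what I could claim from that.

Your reading depends on CD31 marking only human cells, so consider whether injured rat tissue could imitate it. Damaged RPE and macrophages autofluoresce, and anti-mouse secondaries can bind rat IgG. However, your vehicle eyes share the injury and staining, and adsorption against rat IgG deals with the secondary. General cross-reactivity would also label vessels widely, whereas you have a few positive stretches adjoining CD34-only vessel in the same stack. With negative vehicle eyes, false labelling is an unlikely explanation.

A human cell lying against a rat vessel could also look continuous with it in a projection. Your confocal stacks should largely settle that, so follow each junction through individual planes and orthogonal views.

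Provided the vehicle eyes lack such profiles, you could claim that some human endothelial cells persist for 90 days, appearing first as loose clusters and later as occasional vessel segments structurally incorporated into the host network. Report how many of the five eyes show them at each time, and how many segments each contains. Perfusion would need an intravascular tracer and benefit a functional measurement, and because each time point uses different eyes, the progression from clusters to segments remains an inference.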